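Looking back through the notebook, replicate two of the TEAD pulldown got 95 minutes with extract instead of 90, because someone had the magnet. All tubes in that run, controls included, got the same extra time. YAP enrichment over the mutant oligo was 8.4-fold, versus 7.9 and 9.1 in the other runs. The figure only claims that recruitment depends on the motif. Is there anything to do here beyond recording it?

No, recording it is enough, and replicate two stays in. Five extra minutes on a 90-minute incubation is a small change, and the wild-type and mutant oligos both got it, so the comparison within that run is still properly matched.

The result agrees, too. Your 8.4-fold sits between 7.9 and 9.1, and all three runs support the claim that YAP recruitment depends on the motif.

Leave the actual time in the notebook, give 90 minutes as the protocol in the methods, and go ahead with the figure as planned.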